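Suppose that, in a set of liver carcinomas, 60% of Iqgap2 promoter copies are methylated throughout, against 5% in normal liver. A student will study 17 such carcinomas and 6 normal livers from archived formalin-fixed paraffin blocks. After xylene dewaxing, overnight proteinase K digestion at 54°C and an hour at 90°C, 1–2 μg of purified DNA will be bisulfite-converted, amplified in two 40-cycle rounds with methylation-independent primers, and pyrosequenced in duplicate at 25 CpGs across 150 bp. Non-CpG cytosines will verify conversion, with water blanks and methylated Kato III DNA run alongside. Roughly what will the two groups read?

Bisulfite pyrosequencing reports the fraction of copies retaining cytosine at each CpG. Could formalin damage lower that fraction and hide the hypermethylation? It would have to convert much of the 5-methylcytosine to thymine or selectively destroy methylated copies. Fixation does cause some deamination, but at any given site this affects only a small fraction of molecules. Its main effects, fragmentation and crosslinking, remove methylated and unmethylated templates about equally, and both groups were fixed.

Enough template should also survive. One microgram holds roughly 300,000 haploid genomes, so even 1% recovery leaves thousands of copies. Proteinase K and heating remove most crosslinks, and 150 bp is a suitably short target. Any residual crosslinking that impeded conversion would raise the reading, and the non-CpG cytosines would reveal it. Duplicates, blanks and Kato III DNA check for erratic amplification, contamination and failure to detect methylation.

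The carcinomas should therefore average roughly 60% methylation across the 25 CpGs and the normal livers roughly 5%, with some scatter between samples but a clear difference between groups.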